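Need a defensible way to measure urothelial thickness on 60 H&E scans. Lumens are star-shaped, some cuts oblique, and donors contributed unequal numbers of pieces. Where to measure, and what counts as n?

Measure perpendicular to the basement membrane at systematically sampled points, and count each donor as one n.

1. Blind the filenames, check the scan calibration, and settle your rules on about five slides.
2. In QuPath, trace the basement membrane and place 10 to 20 equally spaced points per piece from a random start. Measure from each to the luminal surface.
3. Include fold crests, sides and troughs, recording which is which, because folding changes thickness.
4. Reject points with tearing, denudation, touching surfaces or tangential cutting, recognisable by a smeared basement membrane or stromal islands within the epithelium. Never reject on thickness alone, and report exclusions by group.
5. Take the median for each piece, which limits the influence of oblique stretches, then average the pieces for each donor and condition.
6. Plot and test those donor values, pairing them if donors supplied both conditions. A mixed model with pieces nested within donors also handles unequal numbers, but adds little with few donors.

If folding leaves too few usable points, divide epithelial area by basement membrane length across well-oriented stretches, using that method throughout. Obliquity inflates this too, so exclude or re-embed badly angled pieces.

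Count cell layers as you go to help distinguish more cells from bigger cells, and have a blinded colleague repeat ten scans to check agreement.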